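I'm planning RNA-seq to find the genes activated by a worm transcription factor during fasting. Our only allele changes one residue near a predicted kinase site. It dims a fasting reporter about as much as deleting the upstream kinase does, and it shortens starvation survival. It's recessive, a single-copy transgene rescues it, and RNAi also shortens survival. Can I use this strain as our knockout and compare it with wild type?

Hold the sequencing until you know whether this strain behaves like a knockout. If the kinase normally converts a repressor into an activator, your substitution could leave it permanently repressing. You would then mistake genes it shuts off for genes that need it for basal expression. Rescue and recessiveness allow this possibility, perhaps through competition by normal protein, and either defect would shorten survival.

The quickest discriminating experiment is RNAi in the missense strain. Treat wild type in parallel, with vector controls and a check on depletion. A recovering reporter points to a gain of function, although the worms may still tolerate starvation poorly.

Meanwhile, make two independent deletions. Test each allele homozygous and over wild type, and test the substitution over a deletion. Simple loss of activity should never be worse than homozygous deletion.

Build the sequencing around deletions and wild type, each fed and fasted. Genes that no longer rise on fasting need the factor for induction. Add the kinase null and the double null to detect repression: low basal expression should return to the factor-null level, and fall again with your transgene. Incomplete recovery suggests that the kinase has other outputs.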